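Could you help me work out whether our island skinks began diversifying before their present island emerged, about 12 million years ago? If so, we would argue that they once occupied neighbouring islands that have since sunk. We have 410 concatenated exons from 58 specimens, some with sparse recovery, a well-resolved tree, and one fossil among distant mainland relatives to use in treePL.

Most people would check whether the bootstrap interval excludes 12 million years. Yet alignment and filtering, which every replicate shares, can shift a crown age far beyond that interval without changing the backbone.

Build codon-aware and ordinary nucleotide alignments, and apply three specimen-completeness cutoffs to each, such as 15%, 50% and 80%. Retain the specimens defining the crown and calibrated split. Give every matrix fresh branch lengths, cross-validated smoothing and dated bootstraps, using one unchanged calibration. Report the whole spread. If defensible ages straddle 12, the dating cannot support your sunken islands.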